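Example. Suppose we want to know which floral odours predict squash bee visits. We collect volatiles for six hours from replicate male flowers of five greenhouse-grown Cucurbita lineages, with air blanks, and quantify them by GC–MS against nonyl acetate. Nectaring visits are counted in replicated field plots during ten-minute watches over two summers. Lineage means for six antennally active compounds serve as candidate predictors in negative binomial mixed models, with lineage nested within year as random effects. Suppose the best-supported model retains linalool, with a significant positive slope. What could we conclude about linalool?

Each compound has only five distinct predictor values, one per lineage, however many watches we record. With six compounds across five lineages, their separate effects cannot all be estimated, and strong correlations are likely by chance or through shared biosynthesis. A compound that rises and falls with linalool could fit almost equally well, as could flower size or nectar reward. Random effects and a second summer supply no new scent combinations to separate these explanations. We can therefore conclude that the linalool-rich lineages received more visits, but we cannot single out linalool as the cue. To test that, we should add linalool to flowers within a lineage and compare visits with solvent-treated controls.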